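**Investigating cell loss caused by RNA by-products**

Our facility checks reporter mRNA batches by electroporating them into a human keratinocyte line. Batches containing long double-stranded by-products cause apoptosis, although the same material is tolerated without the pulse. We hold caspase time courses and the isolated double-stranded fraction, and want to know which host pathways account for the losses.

1. Keep endosomal TLR3 among the suspects. The unpulsed control can mislead because cFLIP holds caspase 8 in check until cytosolic RNA activates PKR and shuts off protein synthesis.

2. Deliver the fraction into unedited cells and cells lacking PKR, TRIF, both, MAVS or TLR3. Image throughout hours 3 to 24 so that slower death counts as protection.

3. Neutralise endosomes for six hours beforehand, using 20 µM chloroquine and 20 mM ammonium chloride in different wells. Confirm stress granules with G3BP1 and TIAR to exclude accidental PKR suppression.

4. Give priority to rebuilding the combined response. Treat PKR-deficient cells expressing gyrase B–PKR with 10 nM coumermycin, 5 µg/ml external poly I:C, both or neither. With S as fractional survival, S(both) < S(coumermycin) × S(poly I:C) suggests cooperation, which should require TRIF.

5. Overexpress cFLIP during dual treatment, since partial rescue supports the proposed link.

This model comes from HeLa cells. Keratinocytes may have different amounts of TLR3 and cFLIP, so assign no sensing compartment until these checks are complete.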